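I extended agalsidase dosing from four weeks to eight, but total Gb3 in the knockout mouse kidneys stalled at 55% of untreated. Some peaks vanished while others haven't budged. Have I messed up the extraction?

Probably not. A failed extraction tends to affect Gb3 species broadly, and in both groups. Incomplete kidney clearance is typical of agalsidase in Fabry mice. I'd consider these causes, in order.

1. The stubborn peaks are hydroxylated Gb3. Mouse kidney contains species with one or two extra ceramide hydroxyls that barely respond to enzyme, putting a floor under the total. Check your assignments, especially in females, where the pattern is less certain. Each hydroxyl adds 15.9949 Da, which potassium adducts can mimic if you monitor sodium adducts. Sum each class, compare regimens on non-hydroxylated Gb3, and report the other two alongside, since they're still stored substrate.
2. The remaining Gb3 is in cells the enzyme reaches poorly, though the total alone can't show this. Endothelium clears readily, while podocytes and distal tubules are much more resistant, and different cells carry different Gb3 species. Male mouse kidney also has substantial normal, androgen-dependent Gb3. Compare each peak with age- and sex-matched wild types, and report the excess over that baseline.
3. Antibodies are blunting the later doses. Knockouts often respond to repeated human enzyme. Suspect this if plasma lyso-Gb3 has rebounded or liver and heart clearance has worsened, and check saved serum for anti-agalsidase IgG. A shorter course or an immune-tolerant model gets around it.
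4. The stubborn peaks are saturated or aren't Gb3. Saturation can make abundant species look identical between groups, so check that a tenfold dilution gives a tenfold drop in raw area. Confirm identity by retention time and a second transition, then dilute or improve the separation as needed.

Start by sorting your existing peaks by hydroxylation. If that doesn't explain it, do one run containing treated, untreated and wild-type kidney, neat and diluted, plus liver or heart from the same mice. Peaks that match wild-type levels are baseline or interference. Peaks that stay elevated and dilute properly, while the other organs have cleared, point to a resistant kidney pool. Consistent recovery of an internal standard added before extraction would largely settle your extraction worry.

If the pool is resistant, more weeks at the same dose are unlikely to help much. Try starting younger, adding a glucosylceramide synthase inhibitor or, if excess non-hydroxylated Gb3 remains, raising the dose. Gb3 immunostaining will show where it remains, but use frozen sections, because paraffin processing removes the lipid. For future extracts, homogenise a whole or half kidney, since cortex and medulla differ.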